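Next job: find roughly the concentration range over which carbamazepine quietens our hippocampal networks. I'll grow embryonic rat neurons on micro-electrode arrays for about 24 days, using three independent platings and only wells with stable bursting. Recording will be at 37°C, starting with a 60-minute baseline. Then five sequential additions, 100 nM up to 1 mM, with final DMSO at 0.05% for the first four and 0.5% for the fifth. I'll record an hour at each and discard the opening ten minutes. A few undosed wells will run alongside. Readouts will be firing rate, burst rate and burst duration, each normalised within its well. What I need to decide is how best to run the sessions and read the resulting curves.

Carbamazepine stabilises inactivated sodium channels and curbs repetitive firing at roughly tens of micromolar. I therefore expect little change at 100 nM and 1 µM, fewer spikes and fewer, shorter bursts across 10–100 µM, and near silence at 1 mM.

Could DMSO distort that range? It stays at a normally well-tolerated 0.05% through 100 µM, so a decline across those steps cannot reflect rising solvent. At 0.5% it might shift firing modestly, but by then the drug should already have suppressed most activity. That won't move a rough estimate.

I'll add and mix each dose identically, keep temperature, pH and evaporation steady, and compare each final 50 minutes with baseline, using the undosed wells to follow drift over the six hours. I'll plot each readout against log concentration for each plating, leaving burst duration blank where bursts have stopped. The result to report is the pair of doses bracketing 50% suppression, probably 10 and 100 µM.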